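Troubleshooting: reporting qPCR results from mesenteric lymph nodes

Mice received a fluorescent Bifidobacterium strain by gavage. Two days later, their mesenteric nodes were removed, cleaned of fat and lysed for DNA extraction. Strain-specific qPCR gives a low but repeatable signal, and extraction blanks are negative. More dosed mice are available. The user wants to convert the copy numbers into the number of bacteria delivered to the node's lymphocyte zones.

The DNA came from whole nodes, so the lysate included the capsule and stubs of lymphatic vessels. Draining bacteria lodge there, and cleaning is unlikely to remove them all. They could supply the entire signal. Switching to plates will not resolve this, since peripheral bacteria alone can yield hundreds of colonies.

Remedy:

1. Plate nodes from some mice to establish viability, which qPCR cannot do. On the same day, fix untrimmed nodes from others.
2. Cut 10 µm frozen sections at several depths. With N bacteria and a fraction f imaged, expect about N × f sightings, so a low burden may require the whole node.
3. Stain for B220, CD3 and nuclei, and tile each entire section at about 40×. Include controls given nonfluorescent bacteria.
4. Count intact bacteria in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones.

Report each mouse's counts and the fraction in the last two compartments. Bacteria there, together with positive cultures, support live delivery. Do not borrow a correction factor, because the peripheral share must be measured for each organism.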